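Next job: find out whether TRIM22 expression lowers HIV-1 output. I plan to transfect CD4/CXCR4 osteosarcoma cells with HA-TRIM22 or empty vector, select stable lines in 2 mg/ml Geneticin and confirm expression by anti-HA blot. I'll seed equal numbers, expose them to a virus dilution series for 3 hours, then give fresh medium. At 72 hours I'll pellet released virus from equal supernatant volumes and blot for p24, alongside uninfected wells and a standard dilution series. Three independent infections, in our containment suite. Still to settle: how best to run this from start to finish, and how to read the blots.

Let's start with what the band reports: pelletable capsid, whether our cells made it or we added it. Leftover inoculum would appear in both lines, track the dilution series and hide inhibition, and uninfected wells wouldn't reveal it. A medium change leaves perhaps a few percent of the input, as a rough estimate. Three days of productive infection should comfortably exceed that, so carryover mainly threatens faint bands. Washing and a reverse transcriptase inhibitor control will show where that floor lies.

Now suppose TRIM22 has no antiviral effect. Could its line still give less p24? Toxicity or slow growth could do that, but a fivefold drop would need something like a fivefold shortage of productive cells. That is unlikely in an established line that passages normally, and counts at harvest would expose it. Selection could also leave the lines with different CD4 or CXCR4 levels. This matters most with single clones, so we should use pools and compare surface staining.

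In practice, we confirm that Geneticin kills untransfected cells, select the pools and check HA expression near the time of infection. We seed equally without Geneticin, infect both lines from the same stock, wash thoroughly at three hours and include the inhibitor wells. At 72 hours we count viable cells, clear debris from equal supernatant volumes, pellet the virus and keep matching cell lysates. Samples are inactivated under the suite's procedures before blotting, and we quantify only bands within the standard's linear range.

The plan should answer our question. Consistently lower p24 at matched doses, with similar cell numbers and receptors, means TRIM22 lowers output. Equal bands well above the inhibitor control mean no detectable effect, provided the infection hasn't plateaued, so lower doses are the most informative. Preserved cellular Gag with less released p24 points towards assembly or release. If both fall, we cannot assign the step, because reduced spread over 72 hours also lowers cellular Gag.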